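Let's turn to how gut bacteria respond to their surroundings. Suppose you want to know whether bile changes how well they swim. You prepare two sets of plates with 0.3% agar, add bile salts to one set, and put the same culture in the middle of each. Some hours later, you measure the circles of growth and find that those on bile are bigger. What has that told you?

It tells you that they spread further, and the reason is still open. You weighed out equal agar, yet as little as 0.1% bile salts can leave it softer. Less resistance could produce your entire increase, or even conceal slower swimming. Our knowledge here rests on qualitative evidence from a single bile preparation, so check your own.

Pour bile plates at 0.30, 0.35, 0.40 and 0.45% agar. At incubation temperature, see how far identical beads sink in a set time, and choose the gel that behaves most like your control. Never choose by circle size. Run nearby concentrations with and without bile too, because firmness doesn't tell you everything about pores.

You can also move the exposure earlier. Grow the bacteria to mid-log with or without bile, give them a gentle wash, put them promptly on identical plain plates, and look early. Now the gels agree, but the cells may be recovering, so seeing no difference settles little.

For your best evidence, keep them in the two broths and film them. Count the fraction moving, and divide path length by time to get their speed.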